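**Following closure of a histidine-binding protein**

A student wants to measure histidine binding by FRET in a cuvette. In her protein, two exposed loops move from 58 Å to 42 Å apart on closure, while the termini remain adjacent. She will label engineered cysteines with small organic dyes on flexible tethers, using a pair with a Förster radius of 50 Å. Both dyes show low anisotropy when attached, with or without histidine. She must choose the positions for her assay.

She should label the moving loops. Displacement becomes a poor guide when the labels are whole fluorescent proteins, which can obstruct folding when inserted and can report rotation when tightly fused to adjacent termini. Her labels are small dyes that rotate freely, so orientation largely averages out and distance governs the signal.

With E = 1/[1 + (r/R0)^6] and R0 = 50 Å, closure should raise efficiency from roughly 0.3 to 0.7. The termini would offer little change. She can check that the labelled protein still binds normally, then titrate histidine and fit the emission ratio.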